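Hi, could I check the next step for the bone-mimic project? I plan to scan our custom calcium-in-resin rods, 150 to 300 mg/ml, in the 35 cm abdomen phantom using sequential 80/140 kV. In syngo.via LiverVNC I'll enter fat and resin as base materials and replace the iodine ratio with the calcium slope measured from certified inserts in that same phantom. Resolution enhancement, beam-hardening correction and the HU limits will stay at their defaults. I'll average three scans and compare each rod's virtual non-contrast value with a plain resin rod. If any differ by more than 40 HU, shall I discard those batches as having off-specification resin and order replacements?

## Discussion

The natural expectation is that a calcium slope measured in the same phantom will subtract the calcium cleanly and leave the resin value. Sequential scanning is harmless because nothing moves, and averaging three scans should bring the noise in a rod's mean well below 40 HU. I also doubt these concentrations will reach the upper HU limit. So could a perfectly good rod still fail?

It could if the software applies a different slope from the one entered. LiverVNC is built for iodine, and as I understand it, its beam-hardening correction adjusts the iodine ratio for object size, treating the entry as a nominal value. Your slope already includes the hardening in a 35 cm phantom. Leaving the correction on therefore risks adjusting it a second time, using the behaviour of the wrong element.

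Would that be large enough to matter? Calcium's slope is only about 1.5, and the decomposition divides by the slope minus one, which magnifies small errors. If calcium adds 400 HU at 140 kV, applying 1.45 instead of 1.50 shifts the virtual non-contrast value by about 44 HU. That bias grows with concentration and survives averaging. The plain resin rod has no calcium to subtract, so it would look fine while the densest rods appeared to contain bad resin.

I would not discard batches on this test as planned. I am confident about the sensitivity to slope, and moderately confident that the default correction will disturb it, though I cannot predict the size for your software version. Switch the beam-hardening correction off, then run the certified inserts through the identical processing to confirm that they return their own matrix value across the concentration range. If they do, and a custom rod still differs from plain resin by more than 40 HU, you have reasonable grounds to replace that batch.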